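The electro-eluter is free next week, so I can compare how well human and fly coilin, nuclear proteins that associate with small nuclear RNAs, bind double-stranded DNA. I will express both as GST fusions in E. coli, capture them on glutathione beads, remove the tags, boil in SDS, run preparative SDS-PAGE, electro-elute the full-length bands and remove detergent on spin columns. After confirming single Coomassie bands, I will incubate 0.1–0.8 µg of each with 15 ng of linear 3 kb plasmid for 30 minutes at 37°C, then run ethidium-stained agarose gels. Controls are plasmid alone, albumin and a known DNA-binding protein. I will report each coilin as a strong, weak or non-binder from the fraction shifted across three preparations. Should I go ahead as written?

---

Boiling in SDS unfolds both coilins, and removing detergent does not guarantee refolding. Much of coilin is naturally disordered, though, and binding through flexible basic stretches needs little structure, so I would accept this for a coarse comparison of renatured proteins. Leftover SDS could mask those charges, but your spin columns address that.

The amounts look adequate too. At roughly 60 kDa, you have about 2–13 picomoles of protein against 8 femtomoles of plasmid, or hundreds of proteins per DNA molecule even at the lowest dose.

What concerns me is treating a single Coomassie band as proof of purity. Coilin binds RNA, so it is likely to collect bacterial RNA during lysis and carry it onto the beads. SDS will separate the two, but RNA is negatively charged and runs into the gel as well. Its fragments span many sizes, so some can land in the slice you excise. Electro-elution recovers them along with the protein, detergent columns are not designed to remove them, and coilin can rebind them once the SDS is gone. Coomassie would show none of this.

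Just 5% RNA by mass in 0.8 µg of protein is 40 ng, nearly three times your plasmid. It could occupy binding sites and make a good binder look weak, or stain with ethidium and be mistaken for shifted DNA. Human and fly coilin may carry different amounts, and three preparations would simply reproduce that bias. None of your controls would reveal it, since none contains the coilin preparation.

I would not run it quite as written, because RNA carryover is a substantial risk, though not a certainty. Treat both fusions on the beads with RNase A and T1, washing the digest away in high salt, so that the preparative gel then separates the small enzymes and remaining fragments from coilin. Then run each final preparation without plasmid at the highest dose, and score shifts only when that lane is free of ethidium signal.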